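A separation that measures one property cannot tell apart molecules that happen to agree in it. They appear as a single species, usually taken for the one being sought.

Bacterial plasmids provide an example. On a pulsed-field gel, a large circle stays in the well until a nuclease opens it. It may then land on a linear plasmid of similar length, so that two plasmids are counted as one.

Enzyme gels provide another. Human SOD1 tagged with EGFP is heavier than a mouse cell's own SOD1, yet runs close to it under native conditions, where charge and shape also matter. The host's activity is then attributed to the tagged enzyme, probably flattering weak variants most.

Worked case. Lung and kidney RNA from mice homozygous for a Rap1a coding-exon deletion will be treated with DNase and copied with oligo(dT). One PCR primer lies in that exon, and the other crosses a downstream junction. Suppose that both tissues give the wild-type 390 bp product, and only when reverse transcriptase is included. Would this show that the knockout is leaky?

The inference rests wholly on position in a gel, where a second species could hide. Mice carry two Rap1a retrocopies, spliced mRNAs reinserted as DNA, which the deletion leaves untouched. Their products fall on the parent's band as the opened circle falls on the linear plasmid. Like host SOD1, they supply signal where the intended source has none, so a sound line could be condemned.

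The band therefore does not show leakiness. A true null can produce it, because transcribed copies retain both primer sites, and DNase and no-RT controls address only DNA. Whereas a different tag moves SOD1 clear, these products must be distinguished by sequence.

Retrieve the copies by searching the genome with the spliced mRNA, and select an enzyme that cuts only the parental amplicon. Run cut and uncut products from both genotypes, with pure parental product as a digestion control. Expect fragments in wild type and only uncut material in a null. Sequence several knockout clones, and investigate contamination, misgenotyping or incomplete deletion if any is truly parental.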